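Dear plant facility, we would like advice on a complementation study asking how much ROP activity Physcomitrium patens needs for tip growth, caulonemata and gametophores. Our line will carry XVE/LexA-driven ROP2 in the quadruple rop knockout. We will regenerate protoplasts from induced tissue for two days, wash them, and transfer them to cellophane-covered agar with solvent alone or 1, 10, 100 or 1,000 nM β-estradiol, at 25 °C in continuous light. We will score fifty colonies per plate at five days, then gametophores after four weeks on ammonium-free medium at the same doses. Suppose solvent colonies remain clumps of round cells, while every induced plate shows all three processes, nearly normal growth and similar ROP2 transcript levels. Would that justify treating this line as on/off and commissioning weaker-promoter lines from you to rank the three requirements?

An on/off reading would mean that the line has no usable intermediate expression, so I need to see whether these plates tested that. Could the solvent colonies fail for another reason? With vehicle matched, they share the medium, cellophane and protoplast treatment, and round cells are what I expect without ROP. Could ROP2 or estradiol left from the initial induction explain the uniform rescue? The solvent colonies have the same history and stay round, so carryover alone is insufficient. Estradiol might decay over four weeks in continuous light, but that should hurt the lowest dose first, and it still makes gametophores.

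Perhaps a little ROP2 is enough for everything, hiding a graded induction. But then transcript levels should rise with dose, and they do not. Expression itself appears to have reached a plateau by 1 nM.

That draws me to the gap between solvent and the first dose. The induced plates are tenfold apart, whereas the step from zero to 1 nM contains every lower concentration, all untested. XVE uses an estrogen receptor binding domain, whose affinity for estradiol is typically around or below the nanomolar range, and thin protonemata sit over a large reservoir of inducer. Saturation at 1 nM is therefore plausible despite the customary use of higher doses. Four points on a plateau cannot distinguish a switch from a graded response lower down, and a few more plates cost far less than new lines.

I am confident that the result would not justify calling the line on/off, though a useful graded window remains unproven. I would hold the commission and repeat with solvent and 1, 3, 10, 30, 100, 300 and 1,000 pM estradiol, scoring all three processes alongside ROP2 transcript. Because residual inducer could matter at those doses, I would wash thoroughly as one pool before dividing among plates.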